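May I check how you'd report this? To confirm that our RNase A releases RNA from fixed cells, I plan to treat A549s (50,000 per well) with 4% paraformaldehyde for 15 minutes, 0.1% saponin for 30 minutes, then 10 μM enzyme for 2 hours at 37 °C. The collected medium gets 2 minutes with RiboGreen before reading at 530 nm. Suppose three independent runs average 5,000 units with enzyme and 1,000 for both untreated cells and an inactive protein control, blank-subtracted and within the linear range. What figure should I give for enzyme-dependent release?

The first thing I'd weigh is how much released RNA remains visible to the dye. Roughly, 50,000 cells hold 1 µg of RNA, or 3 nmol of nucleotides, while 10 µM enzyme in an assumed 100 µL is 1 nmol. Accessible RNA will be cut within minutes, well inside your two hours, and RiboGreen responds poorly to very short products. Your signal probably comes from longer purine-rich, crosslinked or protein-protected fragments. This could make an RNA standard curve underestimate the released mass severalfold or more, but it cannot create an increase over the controls.

RiboGreen also binds DNA, and each well contains roughly 0.5 µg, enough to matter if it escaped. However, that DNA is long and crosslinked into chromatin, saponin largely spares the nuclear envelope, and RNase A does not cleave it. Background leakage is already counted in the controls. To explain your result, DNA release would have to depend on active enzyme and supply four times the entire control signal, which is unlikely with a DNase-free preparation. The inactive protein matching untreated cells also argues against an effect of simply adding protein.

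I'd report 4,000 fluorescence units above control (5,000 minus 1,000), with the spread across your three runs. Equivalently, the signal is five times control. Describe it as enzyme-dependent release of RiboGreen-detectable material, which supports your conclusion that the enzyme releases RNA. Keep it in fluorescence units, since it does not give nanograms or a percentage of cellular RNA.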